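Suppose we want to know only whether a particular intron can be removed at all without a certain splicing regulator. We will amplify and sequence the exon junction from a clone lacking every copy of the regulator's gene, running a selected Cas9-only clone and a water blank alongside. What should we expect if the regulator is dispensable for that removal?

A processed control can drift towards the test condition and hide a difference, much as cell damage in plain buffer can obscure a protein's ability to burst red blood cells. Selected Cas9-only clones can make far less of a regulator than parental cells, and ours may too. That could lead us to underestimate how strongly it normally affects splicing.

However, this error enters through subtraction, and our question involves none. Whatever the control contains, the knockout contains no regulator. Expect the correctly joined exons in the knockout and a clean blank. Run the assay as planned, and take that result to mean that the intron can be removed without the protein.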